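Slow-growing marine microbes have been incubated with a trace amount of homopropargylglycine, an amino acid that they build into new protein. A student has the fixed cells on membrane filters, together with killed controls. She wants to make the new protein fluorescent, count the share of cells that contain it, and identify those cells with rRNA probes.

**1. When should she embed the filters in agarose?**
She should embed after the copper click reaction and before hybridisation. Embedding first, though customary, roughly doubles background and hides dim cells.

**2. Which dye should she click on?**
She should choose a picolyl azide, which chelates copper and reacts more efficiently. Standard azide may reveal only half as many active cells.

**3. How should she image weak signals?**
She should dry the filter cell-side down on a gelatine-coated slide and peel it away, checking recovery. Background falls about threefold without the membrane.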